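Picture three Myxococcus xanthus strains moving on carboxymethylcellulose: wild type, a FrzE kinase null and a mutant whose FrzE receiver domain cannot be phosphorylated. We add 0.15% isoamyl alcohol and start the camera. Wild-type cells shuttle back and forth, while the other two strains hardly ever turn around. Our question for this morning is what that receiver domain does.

You may want to call it an activator, but it is a brake. Losing it under strong stimulation shuts reversals down, probably through too much signal, though the mechanism remains unknown. Our movie cannot distinguish too much from too little.

So run doses from zero through the wild-type plateau. Expect the mutant to reverse more than wild type at first, then fall below it. Next, weaken the pathway by deleting the amplifier FrzZ, and repeat the high dose. A cell short of signal gains nothing from that. An overloaded cell should start reversing again.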